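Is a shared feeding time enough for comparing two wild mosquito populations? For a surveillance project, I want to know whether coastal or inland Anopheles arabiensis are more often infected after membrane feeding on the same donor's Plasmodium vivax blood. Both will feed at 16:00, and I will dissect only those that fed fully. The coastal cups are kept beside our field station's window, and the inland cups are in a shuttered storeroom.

House both populations under identical lighting. Keep all cups dark for three hours before feeding, under foil during it and in opaque boxes for about 18 hours afterwards, then intermix them on a 12:12 cycle. Darkness around the meal raises P. falciparum prevalence and oocyst counts in Anopheles coluzzii even when timing and meal size match, so your storeroom mosquitoes could seem inherently more susceptible. This is unconfirmed for your species pair. You can check by splitting one population between dark and lit cups over several feeds.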